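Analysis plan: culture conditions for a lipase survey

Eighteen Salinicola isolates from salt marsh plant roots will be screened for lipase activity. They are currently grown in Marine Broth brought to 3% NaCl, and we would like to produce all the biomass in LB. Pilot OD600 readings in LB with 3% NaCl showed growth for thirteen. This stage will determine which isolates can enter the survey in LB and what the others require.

A salt optimum read from growth data belongs to the medium in which it was measured. In Halomonas, the requirement is often higher in LB, and most low-salt strains that fail at matched NaCl grow at 8% without supplements. Whether the related Salinicola behaves likewise is uncertain, so we will test this before excluding or supplementing the five nongrowers.

Each isolate will be precultured in LB (10 g tryptone and 5 g yeast extract per litre) at both 80 g and 20 g total NaCl per litre. Its current marine medium will confirm viability. Frozen inocula will have 14 days at 28 °C, the nearer standard temperature to the marsh, to show growth.

Growing cultures will seed replicate wells at OD600 0.05 and be read to stationary phase against matching blanks. We will compare maximum OD600 and growth rate, calculated as the slope of ln(OD600) across at least two exponential hours. Every isolate will be tested, however similar its 16S sequence is to another's.

Isolates that regrow on subculture will enter the survey with their NaCl level recorded. Those failing at 2%, 3% and 8% will remain in marine medium, with the cause listed as unknown.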